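Can the right shape guarantee the right behavior? Breathable silicone membranes are spun as liquid-cored fibers inside a temporary shell. With zinc oxide in that shell, flawless-looking fibers can become an almost airtight sheet after curing and washing, possibly because the particles disturb curing. Appearance at one stage cannot vouch for properties that are tested only at the next.

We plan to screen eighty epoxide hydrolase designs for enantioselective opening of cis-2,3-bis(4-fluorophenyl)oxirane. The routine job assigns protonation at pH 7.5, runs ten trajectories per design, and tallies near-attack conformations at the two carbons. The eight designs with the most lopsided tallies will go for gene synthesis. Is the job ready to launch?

A near-attack conformation, like a freshly spun fiber, has only the right shape so far. The aryl rings on these carbons probably exert their deciding steric and electronic effects later, in the transition state. With a diaryl epoxide, tallies can be no better than chance, with errors in both directions, so we risk buying poor designs and losing good ones. Revise the job to compare transition states.

1. Shortlist as many designs as we can afford, rejecting none on unvalidated tallies.
2. Cut 300–350-atom clusters, cap cut bonds with hydrogens, and fix selected boundary atoms.
3. Optimize the reactant complex and both transition states with B3LYP-D3(BJ)/6-31G(d,p), then refine the energies with larger-basis, zero-point and solvation corrections.
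4. Require correct preferences for the parent and known variants favoring each enantiomer.
5. Order designs with large favorable gaps and accessible barriers.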